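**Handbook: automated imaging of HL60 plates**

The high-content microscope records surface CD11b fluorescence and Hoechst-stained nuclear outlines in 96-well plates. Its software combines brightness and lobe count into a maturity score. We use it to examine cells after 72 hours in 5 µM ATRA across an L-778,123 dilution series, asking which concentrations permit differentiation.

1. Treat low scores as unresolved, because this drug suppresses both inputs even in differentiating cells.
2. Decide from ITGAM, ITGB2 and JAML RT-qPCR in matching wells, since transcripts need no surface delivery. Induction resembling ATRA alone, well above untreated and drug-only wells, means the program proceeds. Only failed induction in viable cells supports a block.
3. Wash both agents from a duplicate plate at 24 hours, then measure surface CD11b and respiratory burst at 72 hours, because RNA cannot prove function. Expect both to emerge while nuclei remain unlobulated.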